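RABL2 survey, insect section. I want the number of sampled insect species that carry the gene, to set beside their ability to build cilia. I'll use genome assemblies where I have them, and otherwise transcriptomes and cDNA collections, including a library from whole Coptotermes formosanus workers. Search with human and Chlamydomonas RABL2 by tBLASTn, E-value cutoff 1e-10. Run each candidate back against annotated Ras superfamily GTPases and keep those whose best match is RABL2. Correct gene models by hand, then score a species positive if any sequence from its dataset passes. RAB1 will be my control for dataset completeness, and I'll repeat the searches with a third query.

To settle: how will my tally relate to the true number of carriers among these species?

A reciprocal search establishes which gene a sequence is, but not which organism it came from. A whole-body library samples everything inside the animal, and Coptotermes workers have a hindgut packed with parabasalid flagellates. These are eukaryotes with polyadenylated transcripts and many flagella, so they are likely sources of genuine RABL2. Such a sequence would pass every filter, and one is enough to score the termite positive. Neither RAB1 nor a third query would expose it.

The tally is therefore liable to include false carriers, with Coptotermes the prime suspect. Transcriptomes can also miss a weakly expressed ciliary gene while recovering abundant RAB1, so the count is not a safe upper bound either.

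Before counting, I'll place every candidate in a tree with animal and protist RABL2, including parabasalids, and check genomic hits for insect flanking genes. A termite hit grouping with parabasalids gets credited to a symbiont. Only host-derived sequences will count as positives, and species lacking one in transcript data alone will remain unresolved.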